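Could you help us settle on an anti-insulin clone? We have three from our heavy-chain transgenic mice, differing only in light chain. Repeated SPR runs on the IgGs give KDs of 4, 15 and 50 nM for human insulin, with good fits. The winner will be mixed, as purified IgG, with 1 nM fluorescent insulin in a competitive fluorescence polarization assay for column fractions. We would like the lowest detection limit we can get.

A hasty answer would see related anti-insulin clones with nanomolar affinities, declare the ranking unreliable, and cost you weeks expressing them on B cells. That work is warranted when the antibody must capture antigen as a membrane receptor, where the soluble ranking may fail. Your assay uses purified IgG in solution, so your SPR values are the relevant ones. Start with the 4 nM clone.

1. Check the tracer alone. Confirm that 1 nM gives fluorescence well above the buffer blank in black, low-binding plates.

2. Titrate the IgG against that tracer, using twofold dilutions from about 200 nM down to 0.1 nM. Read repeatedly at a fixed temperature until the values stop changing, and adopt that incubation time. Include an irrelevant IgG. This also shows whether the dye interferes with binding.

3. Work in anisotropy, r. Provided binding leaves brightness unchanged, the fraction of tracer bound is (r − rfree)/(rbound − rfree), where rfree comes from tracer alone and rbound from the plateau.

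4. Choose an antibody concentration that binds about half the tracer. The total binding sites required equal KD plus half the tracer concentration. If labeling preserves affinity, that is 4.5 nM sites, or about 2.3 nM IgG. Avoid a large excess, because spare sites absorb sample insulin without displacing tracer and so worsen sensitivity.

5. Run unlabeled human insulin standards from 0.1 nM to 1 µM in triplicate, matching the buffer to your fractions. Fit a four-parameter logistic curve. Take the detection limit as the concentration that lowers anisotropy by three standard deviations of the zero-insulin wells.

6. Spike a few fractions with known insulin, and test each at two dilutions to check recovery and interference.

If the tracer binds well and recovery is acceptable, adopt this clone. Try the 15 nM antibody only if the label disrupts binding to the first.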